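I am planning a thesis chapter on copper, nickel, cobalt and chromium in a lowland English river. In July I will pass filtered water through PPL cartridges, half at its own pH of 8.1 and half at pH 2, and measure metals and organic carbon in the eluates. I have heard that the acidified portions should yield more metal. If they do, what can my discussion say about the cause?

A hasty discussion would claim that acid recovers more of the river's native complexes, which a higher yield cannot show.

You can state the effect plainly. Expect roughly double the copper and nickel, quadruple the cobalt and carbon, and tens of times the chromium. For the cause, you could write: "The gain probably reflects better retention of protonated ligands and their metals, outweighing any dissociation. Bulk carbon retention alone cannot account for the chromium increase. Acid might also release metal from colloids or alter chromium speciation."

To support that passage, replicate both treatments and subtract separate blanks for each pH, watching chromium especially. Then extract acidified organic-free water and acidified river water, each with and without an inorganic metal spike. If the organic-free run retains the spike, PPL captures inorganic metal. If only the river run does, that suggests binding can form after acidification.

Present ligand retention as a probable contributor, and label your values "metal extractable by PPL at pH 2".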